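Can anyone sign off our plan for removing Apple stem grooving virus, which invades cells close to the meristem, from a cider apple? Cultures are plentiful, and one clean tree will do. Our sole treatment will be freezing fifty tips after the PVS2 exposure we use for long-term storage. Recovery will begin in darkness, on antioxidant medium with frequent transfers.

Browning is the usual fear with apple, and your recovery conditions already address it. I'd question relying on a storage recipe to do selective killing. Recipes refined to save as much tissue as possible probably also save undesirable cells nestled against the growing point. Your shoots could recover beautifully with the virus still inside, costing you a season.

For the similarly stubborn Potato virus S, neither reducing PVS2 time nor increasing it moderately helps. Some clean plants come from extending it until just 3–5% of tips regrow, and only if they are also frozen. That is a small body of evidence from another crop, so apple needs its own check.

Before running, lengthen exposure in 15-minute increments until only a few percent of frozen tips produce organized shoots. Put several hundred through that treatment, keeping your fifty as a comparison. Judge both by RT-qPCR after three months, and retest negatives after at least three greenhouse months.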